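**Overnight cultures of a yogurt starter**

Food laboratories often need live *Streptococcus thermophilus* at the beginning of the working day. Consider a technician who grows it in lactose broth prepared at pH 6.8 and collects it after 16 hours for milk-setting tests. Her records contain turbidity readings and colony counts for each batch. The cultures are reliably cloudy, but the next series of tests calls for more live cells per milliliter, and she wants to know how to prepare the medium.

A stationary-phase count depends on survival in the medium that growth leaves behind. This starter converts lactose to lactic acid, so broth that is ideal at inoculation may be harmful long before collection. Starting at the growth optimum makes no allowance for this, and turbidity hides the loss because dead cells remain cloudy.

Choose the starting pH by the live count at harvest, and test well beyond a few tenths above normal. *Haemophilus influenzae*, for example, is usually grown near pH 7.4, yet starting its supplemented brain-heart infusion at 9.0 can roughly quadruple the viable count at 18 hours.

For the yogurt starter, adjust autoclaved, cooled broth to pH 6.8, 7.5, 8.0, 8.5 and 9.0, then filter-sterilize it. Inoculate equally, and at 16 hours measure the pH and plate dilutions. Compute CFU/ml as colonies × dilution factor ÷ ml plated. Run the series on three days and keep the highest-yielding condition, provided its cells still set milk normally.

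Alkali tolerance differs among species, so the highest starts may fail here. Only the counts can identify the best one.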